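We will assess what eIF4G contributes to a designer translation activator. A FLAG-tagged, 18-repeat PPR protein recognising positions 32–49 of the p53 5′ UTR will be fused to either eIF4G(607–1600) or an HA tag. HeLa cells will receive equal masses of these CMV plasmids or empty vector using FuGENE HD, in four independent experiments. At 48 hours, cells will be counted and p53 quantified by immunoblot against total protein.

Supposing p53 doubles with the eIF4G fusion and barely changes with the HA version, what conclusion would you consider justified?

Let's draw the two proteins side by side. They share the FLAG tag and RNA-binding region, but one carries about a thousand residues of eIF4G. Could we just be seeing a difference in dose? For that, the PPR alone would have to raise p53, with the HA version too scarce to show it. Yet equal masses give us more copies of the smaller HA plasmid, and its product will probably accumulate at least as well as the large fusion. Any imbalance probably works against our result, and a FLAG blot of the same lysates would reveal a surprise.

Next, what are we measuring? The p53 level reflects both synthesis and destruction, and HeLa cells degrade it rapidly through E6. Recruitment of initiation machinery is the natural explanation, but we haven't separated it from an indirect effect of the eIF4G fragment. That limits our mechanistic claim while leaving the domain comparison intact.

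So we can conclude that the eIF4G portion gives this PPR protein its ability to roughly double p53, while the PPR with only a tag does little. That is consistent with targeted translational activation. To call that mechanism demonstrated, we would add a non-binding PPR–eIF4G fusion and measure p53 mRNA and new synthesis.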